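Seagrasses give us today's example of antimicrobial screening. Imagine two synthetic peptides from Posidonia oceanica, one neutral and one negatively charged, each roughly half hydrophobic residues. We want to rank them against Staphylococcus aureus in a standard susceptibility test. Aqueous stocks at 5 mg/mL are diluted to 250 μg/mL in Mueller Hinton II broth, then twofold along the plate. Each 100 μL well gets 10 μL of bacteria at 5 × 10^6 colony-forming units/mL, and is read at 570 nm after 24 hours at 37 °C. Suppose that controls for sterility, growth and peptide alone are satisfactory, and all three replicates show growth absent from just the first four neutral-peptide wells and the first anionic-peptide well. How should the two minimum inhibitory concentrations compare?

Let's start with what the reader sees. At 570 nm we are mostly measuring light scattered by bacteria, so a clear well means that our inoculum, roughly 5 × 10^5 cells/mL, failed to grow to turbidity. If neither peptide were active, every inoculated well would be cloudy, like the growth control.

Could something else create or hide that signal? Hydrophobic peptides can aggregate and scatter light, but that would mimic growth, and our peptide-only controls are satisfactory. The stocks are aqueous, so there is no organic solvent to inhibit the bacteria. Adding stock dilutes the top well's broth by only 5%, far too little to starve them.

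We might also wonder whether broth salts are masking activity. Salt screening matters most for cationic peptides attracted to the negative bacterial surface. Our neutral peptide has little such attraction to lose, and for the anionic one, screening would if anything reduce repulsion. To erase the ranking, salt would have to shift one peptide three dilutions relative to the other, which seems unlikely. In any case, activity in this broth is what the standard test measures.

So we count wells: 250, 125, 62.5 and 31.25 μg/mL. The minimum inhibitory concentration is 31.25 μg/mL for the neutral peptide and 250 μg/mL for the anionic one, or about 28 and 227 μg/mL after allowing for the inoculum volume. Either way, the neutral peptide's value is eightfold lower, making it the more potent inhibitor by mass, comfortably beyond the usual one-dilution uncertainty.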